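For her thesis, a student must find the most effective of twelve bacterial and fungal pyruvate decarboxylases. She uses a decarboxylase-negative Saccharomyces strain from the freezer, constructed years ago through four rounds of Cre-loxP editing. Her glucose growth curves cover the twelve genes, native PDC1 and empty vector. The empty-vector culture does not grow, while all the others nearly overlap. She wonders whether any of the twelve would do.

**Does matching PDC1 show that the enzymes are equally good?**

No. A host with a separate growth defect gives every sufficiently active enzyme the same rate, even when their activities differ many times over. PDC1 meets that ceiling too. Chromosome rearrangement during Cre-loxP recycling is one possible cause, although these curves cannot demonstrate it.

**Which measurement is missing, and how should she use it?**

She needs the wild-type parent growing in the same medium. She should take each rate from the straight portion of ln(OD) against time and compute recovery = µ(PDC1 rescue)/µ(wild type). Roughly a third, with overlapping candidates, would be worrying. Roughly two thirds, with well-separated candidates, could be workable. These are only guides, since expression and plasmid burden also matter.

**What should she do if recovery is poor?**

She should rebuild from a healthy parent with Cas9, removing PDC5 and PDC6 before PDC1 and leaving THI3 intact. She should keep the strain on ethanol and glycerol and cure its guide plasmids. Then she should repeat the controls and all twelve candidates, checking any remaining ties with extract assays.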